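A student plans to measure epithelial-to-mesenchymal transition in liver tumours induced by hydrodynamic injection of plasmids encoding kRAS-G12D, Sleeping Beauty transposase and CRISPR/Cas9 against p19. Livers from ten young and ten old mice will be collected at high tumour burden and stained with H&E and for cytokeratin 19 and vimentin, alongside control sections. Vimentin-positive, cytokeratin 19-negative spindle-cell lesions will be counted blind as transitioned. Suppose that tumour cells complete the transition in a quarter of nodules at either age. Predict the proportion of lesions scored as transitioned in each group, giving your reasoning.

Your score depends on whether a fully transitioned nodule remains recognisable, and whether anything else resembles it. Cells that complete the transition should become spindle-shaped, lose cytokeratin 19 and gain vimentin, so they meet your criteria. Hepatocellular nodules may also lack cytokeratin 19, but their polygonal cells exclude them.

The main potential mimic is stroma, because cancer-associated fibroblasts share that staining pattern. However, you are counting lesions, and fibroblasts usually lie between or around epithelial tumour cells, leaving the nodule recognisably epithelial. To raise the score from 25% to 35%, about one in seven of the remaining nodules would have to appear wholly stromal. A glancing section through a fibrous rim might occasionally do that, but H&E should generally distinguish bland stroma from an expanding mass of atypical, dividing spindle cells. Merging nodules at high burden could also blur the count, though with no obvious bias by age.

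I would expect about 25% of lesions to be scored as transitioned in both young and old mice, with no systematic age difference. Score discrete nodules as a proportion of all nodules in each mouse, and check doubtful ones on adjacent sections, using RAS G12D staining if their tumour origin remains unclear.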